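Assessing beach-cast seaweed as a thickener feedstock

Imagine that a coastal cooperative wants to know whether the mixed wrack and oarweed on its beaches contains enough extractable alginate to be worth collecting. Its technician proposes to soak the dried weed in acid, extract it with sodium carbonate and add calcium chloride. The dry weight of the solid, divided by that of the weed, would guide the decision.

Such figures arise when calcium gels dissolved alginate and the balance records everything collected with it. In sugar kelp extracted with very dilute acid or alkali, the crude solid measures roughly 5% mannuronic acid or less, below its fucose content, and its weight probably overestimates alginate. Some alginate also remains dissolved. Other seaweeds and carbonate extraction may behave differently, so the cooperative needs one check of its own.

Prepare triplicate precipitates, wash half of each, and determine dry mass and ash. Assay pellets and supernatants for fucose, mannuronic acid and guluronic acid, with a known alginate hydrolysed alongside to establish recovery.

An alginate-poor pellet, or appreciable dissolved uronic acid, makes a calculated yield the first alternative worth testing. Precipitate the supernatant with four volumes of ethanol and analyse that solid also. Add the percentages for both solids, each being 100 × dry mass × recovery-corrected sum of uronic acid fractions × 0.907 ÷ dry weed mass.

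If the washed pellet is almost wholly calcium alginate and little escapes, the cooperative should use washed weights and skip routine sugar analysis.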